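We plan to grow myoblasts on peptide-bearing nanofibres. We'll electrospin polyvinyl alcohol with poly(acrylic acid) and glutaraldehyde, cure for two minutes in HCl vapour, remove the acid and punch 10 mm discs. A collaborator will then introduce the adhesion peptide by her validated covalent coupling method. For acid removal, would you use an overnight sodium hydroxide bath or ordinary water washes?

Best answer: Whenever a material is washed, ask whether something valuable is sitting loose inside it, because that can diffuse out along with the contaminant.

Your recipe resembles one where this matters greatly. When peptide is blended into the spinning solution, curing sets the fibres without securing it. Water or medium then extracts it, and the adhesion benefit disappears. Those mats need 12 hours in 1 M NaOH as their first soak.

But that loss requires peptide to be in the mat during the wash. Yours arrives afterwards, and will be covalently attached. At the acid-removal stage, there is none for water to take or for alkali to retain.

Use the ordinary water washes. Change the water until the mats no longer acidify it, punch your discs, and send them for coupling as planned.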